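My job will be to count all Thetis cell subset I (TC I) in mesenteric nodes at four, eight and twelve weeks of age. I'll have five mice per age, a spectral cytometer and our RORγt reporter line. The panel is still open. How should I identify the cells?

Starting from the reporter would make brightness a condition of being counted, and any such floor removes the faintest real cases. Metabolomics software does this when its intensity filter keeps main ions but drops their genuine, weaker fragments.

TC I are the faint ones here, with the lowest RORγt among Thetis cells. At two weeks, 40–50% are reporter-negative, and fate mapping misses most of them. I can't assume that proportion later. Dimming with age could masquerade as disappearance.

I'll count lineage-negative, CXCR6−, MHCII-high, NCAM1+ leukocytes with no RORγt gate. At each age I'll first sequence the reporter-negative cells to check their identity, then record totals and both reporter fractions per mouse.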